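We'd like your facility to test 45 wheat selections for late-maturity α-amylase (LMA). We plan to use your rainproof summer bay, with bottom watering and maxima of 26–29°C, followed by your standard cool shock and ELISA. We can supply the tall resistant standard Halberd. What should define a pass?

With the ears kept dry, amylase from sprouting shouldn't trouble you. The harder matter is choosing a baseline, since "insensitive" often means only less sensitive, and a strong test exposes the difference. Receptors mutated to stop signalling can still respond when overproduced, probably through amplification of a small remainder.

Halberd's reputation comes from unshocked screens. Should our shock raise it, a limit based on it would approve susceptible selections.

Standards with its 7B (LMA-1) resistance can indeed turn positive after summer shocks. Warmth suppresses LMA in unshocked semi-dwarfs, but ahead of a shock it can heighten LMA and reorder entries. The cause is uncertain and labs disagree, so please budget for checking all controls, replicated, with and without shock.

Send Hartog and Janz, which usually stay low, plus susceptible controls. Provided that those two hold steady in each run and the shocked susceptibles read clearly higher, we'll set a provisional limit at the pair's shocked mean log optical density plus three standard deviations.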